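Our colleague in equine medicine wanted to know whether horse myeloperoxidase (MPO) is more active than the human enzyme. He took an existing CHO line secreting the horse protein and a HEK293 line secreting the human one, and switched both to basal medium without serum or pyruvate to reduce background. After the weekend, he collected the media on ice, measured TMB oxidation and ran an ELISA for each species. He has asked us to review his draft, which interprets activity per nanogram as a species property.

The draft could attribute to species a difference created in the flasks. Hydrogen peroxide, formed by cells and by medium exposed to light, inactivates secreted MPO for good, and ELISAs go on detecting the dead protein. Two lines can suffer losses unequal enough to invert a comparison. His stripped-down medium probably increased them, and the ice came too late.

We recommend a repeat, preferably in one host, in which the first step matters most.

1. Protect the enzyme as it is secreted by supplying catalase in complete medium under light shielding. Test doses starting near 0.5 µM and settle on one beyond which neither line's specific activity improves. Include flasks without catalase and untransfected flasks with it.

2. Change to fresh catalase medium at 24-hour intervals. Either test each day's harvest or pool them alike for both lines.

3. Supplement harvests with 50 nM catalase and 1 mM PMSF, centrifuge, and keep them at −80°C.

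4. Where MPO is scarce, combine about 7 mL with an equal volume of catalase-containing buffer at pH 7.3. Apply it to 50 µL of SP-Sepharose, wash with 200 mM NaCl, recover with 1 M NaCl, and dialyze.

5. Remove catalase and serum, which both disturb the TMB reaction, by capturing MPO and washing. Use high-binding plates coated with 2 µg/mL of a species-appropriate polyclonal antibody, and develop for 30–45 minutes.

6. Reserve other wells for the ELISA, as the color reaction may destroy antigen.

7. For each species, calibrate both assays with one purified MPO, at around 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen. Calculate 100 × active / total and check that protected samples approach their standard. Comparing species also requires comparing those standards' activity per mass under identical conditions.

He should propose an intrinsic difference only if it withstands saturating catalase. Protection has been demonstrated in few lines, so his paired flasks must establish whether it holds for horse MPO.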